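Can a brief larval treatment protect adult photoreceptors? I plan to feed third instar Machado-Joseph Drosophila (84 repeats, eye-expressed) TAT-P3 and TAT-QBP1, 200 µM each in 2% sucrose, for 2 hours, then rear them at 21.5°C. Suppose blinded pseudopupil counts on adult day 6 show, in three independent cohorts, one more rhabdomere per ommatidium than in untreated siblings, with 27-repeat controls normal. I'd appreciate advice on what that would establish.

The first question is whether a two-hour feed could plausibly matter well over a week later, when the peptides have probably been degraded. It could. Photoreceptors begin differentiating in the third instar eye disc, which is also when the usual eye drivers switch on, and those same cells persist into the adult. Reducing early damage, or delaying the start of aggregation, could leave them better off at day 6 without any peptide remaining.

The untreated siblings also miss the spell in sucrose, so one might wonder whether that alone explains the difference. Two hours without protein is a small part of an instar lasting two days or more, and the larvae then return to the same food and temperature. It is an unlikely source of a whole extra rhabdomere per ommatidium. Giving the siblings plain sucrose is an easy refinement, but I would not discount the result on that ground.

The effect itself would be substantial, since the pseudopupil shows only seven rhabdomeres in a normal ommatidium. Blinding guards against scoring bias, and three independent cohorts show reproducibility, provided you analyse by fly and cohort instead of treating each ommatidium as independent. The normal 27-repeat flies tie the degeneration to the expansion.

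Your claim should match what was measured. The peptides were given together and scored at one age, so separating their contributions would take single-peptide and scrambled-peptide groups, and showing a slower rate of degeneration would take counts from eclosion onward. Neither is needed to answer the question you asked.

The result would establish that a single brief larval treatment with the TAT-P3 and TAT-QBP1 mixture partially protects adult photoreceptor structure in this model, with a benefit of about one rhabdomere per ommatidium still present on day 6.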